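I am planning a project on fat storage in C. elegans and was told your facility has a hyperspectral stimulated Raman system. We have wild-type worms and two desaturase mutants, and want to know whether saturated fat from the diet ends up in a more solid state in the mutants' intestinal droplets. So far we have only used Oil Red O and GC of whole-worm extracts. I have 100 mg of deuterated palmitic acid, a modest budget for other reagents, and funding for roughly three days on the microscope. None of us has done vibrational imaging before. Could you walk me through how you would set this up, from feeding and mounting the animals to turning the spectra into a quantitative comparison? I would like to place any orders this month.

I would compare droplet C–D band shapes near 2100 cm⁻¹, which narrow as chains solidify.

- Order fatty acid-free BSA, levamisole, deuterated tripalmitin (solid reference), and methyl palmitate-d31 to dilute in triolein (liquid reference).
- Feed synchronized L4s for 24 hours on OP50 supplemented with roughly 0.5 mM BSA-bound label. Your 100 mg is ample. Include unlabeled controls, and confirm uptake by GC first.
- Mount live in 5 mM levamisole on 2% agarose. Keep worms at growth temperature, since chilling can solidify fat.
- Spend day one on references and settings, sweeping 2000–2250 cm⁻¹. Then image ten worms per strain from each of three independent batches.
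- Fit droplets to both references, excluding gut granules with off-resonance signal, and compare solid fraction per worm. If fits are poor, compare bandwidths.
- For optional graded references, order the phospholipids DPPC-d62 and DOPC to mix, since palmitic/oleic acid blends can fit ordered droplets poorly. Check that they match your worm spectra.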